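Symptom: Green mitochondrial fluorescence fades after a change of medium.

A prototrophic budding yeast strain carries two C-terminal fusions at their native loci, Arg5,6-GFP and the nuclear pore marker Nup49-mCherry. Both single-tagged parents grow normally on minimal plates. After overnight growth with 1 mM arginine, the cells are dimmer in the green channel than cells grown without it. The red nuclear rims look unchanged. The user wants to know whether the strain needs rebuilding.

Likely cause: Arginine represses its own biosynthetic pathway, including expression of ARG5,6, so a weaker green signal is expected.

Assessment: Two tags deserve suspicion when both sit in one complex or enzyme assembly. For example, individually tolerated C-terminal tags on Arg2 and Arg5,6 can jointly make yeast require arginine, although processing of Arg5,6 should leave the kinase that contacts Arg2 without a tag. Pairs of that kind need their own growth tests in each genetic background. Here the second tag is on Nup49, a nuclear pore protein with no part in the mitochondrial arginine enzyme assembly. That assembly carries just one tag, which the parent is known to tolerate.

Action: Keep the strain and continue imaging. If you need a brighter signal, wash the cells and grow them for several generations in minimal medium without arginine. To quantify repression, image both conditions at similar culture densities with identical exposure settings, and subtract the autofluorescence of untagged cells grown in the matching medium.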